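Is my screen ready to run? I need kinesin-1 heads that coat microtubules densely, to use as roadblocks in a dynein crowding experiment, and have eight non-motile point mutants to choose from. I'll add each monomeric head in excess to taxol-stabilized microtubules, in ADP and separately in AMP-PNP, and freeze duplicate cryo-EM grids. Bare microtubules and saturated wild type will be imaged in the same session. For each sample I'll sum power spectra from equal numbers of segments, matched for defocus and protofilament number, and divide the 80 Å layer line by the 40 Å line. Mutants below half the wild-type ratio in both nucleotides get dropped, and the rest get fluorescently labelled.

The 80 Å layer line registers mass that repeats once per tubulin dimer, and dividing by the 40 Å line roughly corrects for the amount and quality of lattice imaged. For that ratio to identify a roadblock, it has to reflect the number of bound heads, and heads bound on the grid have to stay bound while dynein walks.

The first step is reasonably well protected. Matching defocus, protofilament number and segment count removes the main imaging biases, while bare and saturated microtubules anchor the scale. Intensity rises roughly with the square of ordered occupancy, so half the wild-type ratio is stricter than half coverage. A head that is attached but wobbling could also score low, although losing loosely held heads may cost you little.

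The second step is untested. Dynein needs ATP, and neither screening condition contains it. AMP-PNP holds kinesin in a strongly bound state, so even wild-type monomers pass your screen, although they readily detach in ATP. Being non-motile does not remove this risk. One mutant may fail to move because it cannot release the microtubule, while another binds, hydrolyses and releases normally but cannot produce a step. Both could decorate fully in AMP-PNP, and since passing in either nucleotide is enough, both would be labelled. Strong decoration in ADP would be encouraging, but excess protein can keep a lattice filled even when individual heads exchange quickly. You could therefore freeze more than thirty grids and still not know which mutants make lasting obstacles.

Replace the cryo-EM screen with co-sedimentation of the eight unlabelled mutants in your dynein motility buffer, with ATP, at the head concentration you intend to use. Include wild type for comparison and a tube without microtubules for each protein, so that aggregation is not counted as binding. A gel then gives heads per tubulin dimer regardless of their order. Label those that approach one head per dimer, and drop those that remain mostly unbound.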